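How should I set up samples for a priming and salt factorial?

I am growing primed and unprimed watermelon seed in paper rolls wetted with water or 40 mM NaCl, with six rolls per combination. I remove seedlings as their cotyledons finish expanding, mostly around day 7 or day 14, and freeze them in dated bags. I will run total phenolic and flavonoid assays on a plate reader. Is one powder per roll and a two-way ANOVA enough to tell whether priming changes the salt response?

Best answer: Make two powders per roll, one early and one late. Seedlings that need an extra week to reach the same stage can differ in phenolic composition by more than your salt effect, and salt may affect them differently. Priming and salt can both change how many finish late, so a single powder could show an interaction produced entirely by the mixture.

Fix the cutoff date before assaying. Freeze-dry, weigh and extract each cohort separately, using the same organs. For each assay, fit:

response ~ priming * salt * cohort + (1 | roll)

The roll term is needed because its two powders are not independent. Examine the priming-by-salt interaction within each cohort, and report the cohorts' shares of dry mass.

Do not take similar total phenolics as permission to combine them. One class can rise while another falls, leaving the total nearly unchanged on your plate reader.

The evidence for this is narrow and comes from melon, so check your watermelon by running some early and late extracts from each treatment on an HPLC.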